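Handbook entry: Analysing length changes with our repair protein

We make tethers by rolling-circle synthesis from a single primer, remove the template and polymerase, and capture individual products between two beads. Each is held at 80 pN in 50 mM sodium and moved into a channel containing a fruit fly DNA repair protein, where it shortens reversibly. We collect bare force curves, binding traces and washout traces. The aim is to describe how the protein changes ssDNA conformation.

Interpret this shortening directly. A different reading is needed when ssDNA is made by force-melting a duplex, because protein can couple the leftover complement to the loaded strand. Sharing the tension then shortens the tether by about 0.05 nm/nt at 80 pN. Rolling-circle synthesis from one primer supplies a single strand, so our tethers have no such partner and the standard analysis applies.

1. Fit the bare curve to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), multiplied by the nucleotide count. Use contour length L = 0.565 nm/nt and kT = 4.11 pN·nm, and expect persistence length p near 0.72 nm and stretch modulus S near 800 pN. Products vary in length, so each needs its own count.

2. Subtract the bound extension from the bare extension and divide by that count. This gives a compaction that can be compared between tethers.

3. Fit washout for koff, and binding at concentration c for kobs. Calculate kon = (kobs − koff)/c and occupancy as c/(c + koff/kon). Raise the concentration if occupancy is low, because a partly coated strand understates the effect.

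4. Repeat at several lower forces. Tension suppresses compaction, so the value at 80 pN may be only a small part of what the protein can do.

5. Equilibrate with protein at high force, release rapidly, and fit the curve with the nucleotide count fixed. A quick release keeps the amount of bound protein nearly constant, allowing you to separate changes in L from changes in p.

6. Allow for secondary structure below about 10 pN. Protein that opens hairpins lengthens the tether and can mask compaction.

7. Report the compaction and fitted parameters as properties of the protein-coated strand. Include force, buffer and occupancy, since the values depend on all three.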